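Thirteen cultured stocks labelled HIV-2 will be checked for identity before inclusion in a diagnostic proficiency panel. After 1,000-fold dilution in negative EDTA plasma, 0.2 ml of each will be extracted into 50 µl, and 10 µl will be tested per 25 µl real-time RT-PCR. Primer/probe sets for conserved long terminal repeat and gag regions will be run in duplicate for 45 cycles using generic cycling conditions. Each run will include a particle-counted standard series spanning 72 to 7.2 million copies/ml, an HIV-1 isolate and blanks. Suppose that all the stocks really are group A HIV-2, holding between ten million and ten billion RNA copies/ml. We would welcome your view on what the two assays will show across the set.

The first question is whether dilution leaves enough target. The diluted stocks hold 10,000 to 10 million copies/ml, and each reaction receives the equivalent of 0.04 ml, or 400 to 400,000 copies before losses. Even 20% recovery leaves about 80 copies. Dropout would require an overall loss of roughly a hundredfold or more, which generic cycling is unlikely to cause over 45 cycles.

The stocks also differ from the standard in sequence and in how they were quantified. Primer mismatches would not cancel through calibration, nor would errors in converting particle counts to RNA copies. These could shift estimates severalfold, but complete failure in conserved regions of group A virus is unlikely, especially at both targets.

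All thirteen stocks should therefore amplify in both duplicates with both assays, spanning up to about ten cycles, at roughly Ct 20 to 33. The HIV-1 isolate and blanks should stay negative. The strongest stocks may slightly exceed the top standard, while the lowest standard, at about three copies per reaction, may amplify intermittently. A stock negative in both assays would warrant an identity investigation, since dilution would not plausibly explain it.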